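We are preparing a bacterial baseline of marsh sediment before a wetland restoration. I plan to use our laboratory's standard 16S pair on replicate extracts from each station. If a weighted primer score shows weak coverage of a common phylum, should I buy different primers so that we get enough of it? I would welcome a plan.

Find out first which way the reads lean. In forest soil, a phylum with weak predicted coverage can claim more of the reads than qPCR supports, and your sediment may behave similarly. Rescore the primers by simple mismatch totals too, as these can agree better with sequencing. Sequence a few replicated extracts and assay those same extracts by qPCR, dividing that phylum's copies by all bacterial copies. Look for differences in either direction larger than those among replicates. Postpone the purchase until you have that result.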